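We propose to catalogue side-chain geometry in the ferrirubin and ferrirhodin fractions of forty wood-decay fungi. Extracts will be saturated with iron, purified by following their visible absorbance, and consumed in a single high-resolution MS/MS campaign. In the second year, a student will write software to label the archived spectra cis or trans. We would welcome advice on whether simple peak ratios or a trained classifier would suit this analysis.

Review: The samples will be used up before anyone checks that the data contain the distinction sought. That is risky with isomers, whose fragments may differ for one kind of precursor ion and nearly coincide for another. Later computation cannot change which ion was selected.

This archive would hold spectra of iron complexes, which are similar for the two geometries. Peak ratios would probably separate them poorly, a classifier might learn incidental differences, and nothing would remain to rerun.

Please acquire the spectra from iron-free ligands, which differ plainly enough for simple ratios. After a small pilot, treat the purified fractions with excess 8-hydroxyquinoline at 60 °C for 30 minutes, extract five times with chloroform, and desalt the aqueous layers on C18. Fragment the protonated ion at m/z 958.47, with resolving power near 100,000.

The software should call trans on a strong loss of 130.074 Da, which is internal hydroxyornithine leaving while all three acyl groups stay. It should call cis when serial acyl losses of 112.052 Da dominate. Use precursor-to-fragment differences, with a window narrow enough to exclude the cis form's minor loss of 130.063 Da. Because this rule has no established mechanism and is untested on mixed cis/trans molecules, have intermediate patterns flagged for comparison with standards.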